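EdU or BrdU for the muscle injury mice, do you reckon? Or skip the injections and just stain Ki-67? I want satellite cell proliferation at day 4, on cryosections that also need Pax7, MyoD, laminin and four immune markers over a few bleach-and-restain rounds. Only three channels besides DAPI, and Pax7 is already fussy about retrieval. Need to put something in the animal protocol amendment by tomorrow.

I'd use EdU. BrdU needs acid or heat denaturation, which could compromise Pax7 and your immune epitopes. Ki-67 is a reasonable fallback if the amendment stalls, but it marks cycling cells broadly, so it may be less sensitive to differences at day 4, when many myoblasts are cycling.

For the amendment, put EdU at 25 mg/kg intraperitoneally in sterile saline (2.5 mg/mL, 10 mL/kg), given once, two hours before euthanasia on day 4. Request a range of 10 to 50 mg/kg and 2 to 24 hours, plus optional daily dosing for cumulative labeling, so you won't need another amendment. Keep the interval identical across mice.

Stain Pax7, MyoD and laminin first, then the immune markers over two rounds, and do the click reaction last. The copper can damage some epitopes and fluorophores such as PE, and this order fits all eight markers into three rounds, with DAPI for registration. Clicked AZDye 488 can also survive lithium borohydride bleaching, making EdU-labeled nuclei look positive for any later marker in that channel, whereas bleaching beforehand doesn't impair the click. Persistence is less certain with cryosections or other dyes, so if you click earlier, reserve that channel unless a post-bleach image is blank. Report the EdU-positive fraction of Pax7-positive cells.

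Pilot the sequence on spare injured muscle. If Pax7 retrieval harms the immune epitopes, image those before retrieval. With mouse anti-Pax7, use a mouse-on-mouse block and an IgG1-specific secondary, since damaged fibers soak up endogenous IgG. Freeze a piece of small intestine from each mouse too, to confirm that every injection worked.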